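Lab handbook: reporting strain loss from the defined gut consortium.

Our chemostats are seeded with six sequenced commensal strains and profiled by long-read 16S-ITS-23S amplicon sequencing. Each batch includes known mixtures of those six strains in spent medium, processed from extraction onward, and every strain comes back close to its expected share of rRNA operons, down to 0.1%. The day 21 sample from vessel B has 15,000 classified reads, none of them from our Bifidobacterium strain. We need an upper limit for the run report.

Use the ordinary sampling limit, 3/N, which here is 0.02%.

1. Confirm that recovery has been measured for the missing strain. When it has not, this kind of sequencing can give zero reads for a genus making up a tenth or more of a community, even while detecting it in other samples. Neither depth nor those positives would then support a ceiling, and you would need an assay with different primers. Here the vessel's own strain passed through the whole workflow in known amounts and came back as expected, so that concern does not apply.

2. Take the relative recovery, r, from the batch mixtures. It is the observed read share divided by the expected share, and for this strain it is about 1. This measurement is what allows a read count to stand for abundance.

3. Take N from the sample itself. Use its 15,000 classified reads, because discarded reads and reads from other vessels offered no chance of counting the strain in this sample.

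4. Calculate the 95% ceiling as 3/(N × r). A strain with share p yields no reads with a probability of about exp(−N × r × p), which falls to 5% when three reads are expected. The ceiling is therefore 3/15,000, or 0.02%.

5. Report the number with its basis, so that readers can see why it holds: "The Bifidobacterium strain was not detected among 15,000 reads. Its approximate 95% upper limit is 0.02% of rRNA operons, with recovery verified in same-batch mixtures." No second assay is needed, although a smaller population could remain.

6. File the mixture results with the report. Laboratories have had mixed results with recovery, and our check covers only these strains and this workflow. Check it again whenever a strain, kit or pipeline changes.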